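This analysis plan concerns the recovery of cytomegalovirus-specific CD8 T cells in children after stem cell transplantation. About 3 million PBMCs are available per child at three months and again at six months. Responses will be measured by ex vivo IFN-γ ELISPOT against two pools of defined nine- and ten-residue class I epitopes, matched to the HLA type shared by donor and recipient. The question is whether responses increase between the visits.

The assay will use unfractionated PBMCs. Separation matters when overlapping peptides of around 18 residues stimulate both CD4 and CD8 cells and each response must be measured from little blood. In that setting, the bound and unbound fractions of an anti-CD8 selection are plated at different peptide doses. Our peptides are minimal class I epitopes, so their spots can reasonably be assigned to CD8 cells, and there is no CD4 assay to supply. Beads would only add handling.

1. Each pool, the matched DMSO control and a mitogen control will be tested in triplicate at 200,000 PBMCs per well, using 2.4 million cells.
2. The laboratory's standard peptide concentration and incubation time will apply to both pools at both visits.
3. Samples that fail the mitogen control will be listed as unevaluable.
4. The mean DMSO count will be subtracted from each pool's mean, and the difference multiplied by five to give spots per million PBMCs.
5. Summed responses will be compared within children by a Wilcoxon signed-rank test, and the median change will be reported with its confidence interval.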